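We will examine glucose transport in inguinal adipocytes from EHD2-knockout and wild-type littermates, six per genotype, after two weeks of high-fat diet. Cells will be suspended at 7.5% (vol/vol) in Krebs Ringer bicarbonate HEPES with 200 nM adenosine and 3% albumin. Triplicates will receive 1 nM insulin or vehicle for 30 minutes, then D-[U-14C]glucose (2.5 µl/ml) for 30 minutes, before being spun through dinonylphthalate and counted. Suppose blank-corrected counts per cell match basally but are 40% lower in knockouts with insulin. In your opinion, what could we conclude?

The counter sees all carbon-14 retained in the cells above the oil, much of it already in lipid and other metabolites. So I wonder whether knockouts with normal transport but slower metabolism could give this result. That would require intracellular glucose to build up and flow back out. But the buffer lists no unlabelled glucose, and typical stocks would put the tracer at roughly 1 to 2 µM. Hexokinase is then far from saturated and traps most of what enters, leaving transport rate-limiting.

Could label escape as carbon dioxide or lactate instead? Some will, but if wild types lost, say, 20%, knockouts would have to lose 52%, and only with insulin. I find that unlikely. Trapped medium is small and covered by the blank, so with normal transport I'd expect similar counts in both conditions.

I would conclude that insulin-stimulated glucose transport per cell is about 40% lower in inguinal adipocytes from these fat-fed EHD2 knockouts, with basal transport preserved. The result doesn't locate the defect among insulin signalling, GLUT4 abundance and GLUT4 trafficking, and separating reduced sensitivity from a reduced maximal response would take an insulin dose-response curve.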